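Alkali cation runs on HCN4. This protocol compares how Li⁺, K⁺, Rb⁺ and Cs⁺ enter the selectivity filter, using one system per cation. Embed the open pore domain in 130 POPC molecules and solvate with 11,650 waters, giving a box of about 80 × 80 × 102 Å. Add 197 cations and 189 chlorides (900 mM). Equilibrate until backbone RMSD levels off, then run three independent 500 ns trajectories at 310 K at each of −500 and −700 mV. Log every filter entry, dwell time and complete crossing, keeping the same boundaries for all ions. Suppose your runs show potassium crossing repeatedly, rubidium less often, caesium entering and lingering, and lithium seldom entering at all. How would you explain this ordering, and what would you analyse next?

Lithium binds lipid phosphate and carbonyl oxygens, so first consider whether enough stays free. Even a generous rough allowance of one ion per two lipids removes only 65 of 197, leaving about 600 mM. That would cut arrivals by about a third, far too little to explain near exclusion.

The ordering therefore reflects dehydration cost and fit within the filter. Lithium holds its water too tightly to enter readily, potassium exchanges water for carbonyls and moves on, rubidium passes more slowly, and caesium dehydrates easily but meets a high exit barrier. Next, plot each ion's occupancy and its water and carbonyl coordination along the pore axis to locate lithium's entry barrier and caesium's binding site.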